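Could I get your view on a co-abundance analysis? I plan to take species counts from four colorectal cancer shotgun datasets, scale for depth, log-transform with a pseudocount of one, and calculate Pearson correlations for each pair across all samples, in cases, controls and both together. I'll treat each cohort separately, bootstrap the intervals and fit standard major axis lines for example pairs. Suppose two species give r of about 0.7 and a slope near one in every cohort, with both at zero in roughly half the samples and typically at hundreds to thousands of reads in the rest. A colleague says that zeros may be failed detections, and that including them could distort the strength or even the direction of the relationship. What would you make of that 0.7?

I'd start by picturing the scatterplot. Half your samples sit at the origin, and most of the others form a cloud around three log10 units away on both axes. That gap contributes a variance of roughly 2.25, whereas a spread of half a log unit within the cloud contributes only about 0.125. Pearson's r will therefore mostly measure whether the species are detected together.

On those rough numbers, perfectly matched zeros would give an r of about 0.95 with no relationship inside the cloud, and about 0.9 even with a perfectly inverse one. Getting only 0.7 suggests that some samples contain just one species, or that the spread is much wider. The slope adds little, because a standard major axis slope is simply the signed ratio of the standard deviations, which will be near one for species with similar prevalence and abundance. Bootstrapping and repeating across cohorts will reproduce the same geometry.

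Whether the zeros are failed detections is a smaller issue. A species expected to yield hundreds of reads essentially never gives zero by sampling chance, so these probably reflect absence or much lower abundance, unless those libraries are very shallow or the profiler applies a hard threshold. Check the zeros against depth and batch, but even true absences would dominate the correlation.

So your colleague is right about the distortion. I'd read the 0.7 as reproducible co-occurrence, which leaves open whether the abundances rise together, are unrelated or move oppositely when both species are present. Report a two-by-two detection table with an odds ratio, then calculate the correlation and slope separately in samples containing both. Keep cases and controls apart or adjust for status, since shared enrichment in cancer could itself produce co-occurrence. Only that second analysis can support a claim that their levels track each other in carriers.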